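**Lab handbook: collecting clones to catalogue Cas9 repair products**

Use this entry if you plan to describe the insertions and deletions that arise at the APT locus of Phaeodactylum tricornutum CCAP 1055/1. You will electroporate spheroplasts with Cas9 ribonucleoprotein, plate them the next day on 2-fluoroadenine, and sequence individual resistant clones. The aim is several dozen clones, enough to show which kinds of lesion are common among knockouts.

1. **Pour half-salt L1 plates containing 5 µg/ml adenine as well as 10 µM 2-fluoroadenine.** Leaving adenine out costs nearly all the colonies, so there would be little to catalogue. Do not drop it on the grounds that APT mutants lack the salvage enzyme or that it inhibits the parent strain. Freshly edited cells benefit regardless.
2. **Rest the pulsed cells in 10 ml of L1 for 16 to 24 hours.** This lets them recover before they face selection.
3. **Spread them, and spread a guide-free control on identical plates.** Control growth tells you to look at the drug batch and plating density.
4. **Incubate at 18 °C with 16 hours of light per day.** Colonies take about two weeks, so do not discard plates early.
5. **Run allele-specific PCR and sequence both copies of APT.** The two copies can carry different lesions.
6. **Tabulate the outcomes by allele.** An unreadable allele might hold a large deletion, but a failed read does not demonstrate one. Enter it as unconfirmed, and tally the readable alleles by lesion type and size.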